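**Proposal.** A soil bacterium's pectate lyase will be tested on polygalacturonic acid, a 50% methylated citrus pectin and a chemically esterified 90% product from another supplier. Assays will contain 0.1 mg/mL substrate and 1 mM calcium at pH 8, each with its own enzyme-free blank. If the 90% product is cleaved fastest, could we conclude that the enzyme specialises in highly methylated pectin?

**Review.** Spontaneous cleavage of esterified pectin at alkaline pH comes to mind first, but your blanks account for it.

My concern is that the decisive sample has a different manufacturing history. Anything else it acquired along the way that raises the signal will be booked to the property you named. Psychologists face this when scoring how well people learn to ignore distractors: the score also grows with distractibility, whose associations then get credited to learning.

Chemical esterification can break chains, and shorter pectins often go with higher lyase rates, though not for every enzyme. Your "specialist" might simply be responding to fragments.

As chain length can be the better predictor of the two, the claim needs measured size alongside measured methylation. Run size-exclusion chromatography and find three similarly long pectins near 0, 55 and 80% methylation. Assay them from 0.01 to 2 mg/mL, because methylation often changes Km far more than Vmax, and an advantage in dilute substrate can disappear or reverse. Claim a preference only if it survives size matching and agrees with those kinetics.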